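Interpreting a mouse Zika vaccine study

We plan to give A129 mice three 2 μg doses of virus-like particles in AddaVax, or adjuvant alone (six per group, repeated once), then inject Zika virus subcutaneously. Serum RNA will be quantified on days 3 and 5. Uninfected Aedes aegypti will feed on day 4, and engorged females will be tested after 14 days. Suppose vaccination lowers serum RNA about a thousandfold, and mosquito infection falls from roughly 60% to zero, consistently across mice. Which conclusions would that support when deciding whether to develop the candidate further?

Let's line up the two groups. Both get the same adjuvant, challenge and mosquito exposure, so the intended difference is the antigen. What else might fail to cancel?

First, we are using a needle, whereas a bite delivers virus into skin with saliva, which can alter the height and timing of viraemia. Both groups share that route, but saliva could conceivably affect immune mice differently. To overturn our conclusion, it would have to erase most of a thousandfold advantage. That is unlikely, since antibody should still act on virus spreading from the skin. The exact reduction might change, and 60% mosquito infection shows that our controls reach a relevant viraemia.

Second, vaccinated blood carries antibody into the mosquito, so equal RNA need not mean equal infectivity. That is part of the vaccine's effect, however, and the feeding assay measures the combined result directly. It only prevents us from crediting the block entirely to lower virus levels.

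Third, could vaccination merely delay the peak past our feed? Low RNA on both days 3 and 5 brackets day 4 and makes a modest shift unconvincing, although later days remain unmeasured.

We can therefore conclude that the vaccine strongly suppresses viraemia and prevents detectable mouse-to-mosquito infection on day 4 in this highly susceptible model. That supports further development. It does not establish sterilising immunity, fetal protection or human efficacy, so we would next examine durability, fewer doses and protection during pregnancy.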